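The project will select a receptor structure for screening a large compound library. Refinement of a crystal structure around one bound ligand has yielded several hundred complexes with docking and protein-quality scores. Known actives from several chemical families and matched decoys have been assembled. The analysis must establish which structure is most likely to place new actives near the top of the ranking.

A quick selection of crystal-like poses could discard the best screener and advance one worse than the crystal. Pockets formed around flipped poses or without canonical contacts may suit other actives once emptied.

We will therefore shortlist about 25 complexes on combined normalized scores alone, fingerprint their residue interactions, and cluster by Jaccard distance, initially cutting at 0.6. Every cluster's top scorer, singletons included, will compete with the crystal on early recovery of actives over decoys. Because supporting evidence covers only a few GPCRs, we will verify the winner using withheld actives.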